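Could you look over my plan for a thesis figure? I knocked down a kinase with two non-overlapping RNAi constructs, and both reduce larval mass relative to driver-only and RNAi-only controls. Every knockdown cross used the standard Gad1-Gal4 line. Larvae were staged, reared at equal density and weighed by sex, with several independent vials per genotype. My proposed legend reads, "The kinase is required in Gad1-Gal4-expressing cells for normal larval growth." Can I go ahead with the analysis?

Yes, you can. Assigning size effects with this family of drivers goes wrong when VGAT-Gal4 is treated as confirming Gad1-Gal4. Those lines cover different, partly GABA-positive sets of larval neurons, and VGAT-Gal4 also reaches the insulin-producing cells, which can alter growth themselves. In that situation, those cells need testing and subtracting even if insulin readouts are normal.

All your knockdowns used Gad1-Gal4, which does not label the insulin-producing cells, so there is nothing to subtract. Your legend also claims only the cells that you targeted.

Proceed with the ordinary analysis. Calculate a mean mass for each sex in each vial, and treat vials as the replicates. Within each sex, compare each knockdown with both of its parental controls, adjusting for multiple comparisons. Plot the vial means and report the differences with confidence intervals. Show the two constructs side by side, because their agreement makes an off-target explanation unlikely. Identify the exact driver stock in your methods, and if the comparisons hold, keep the legend as written.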